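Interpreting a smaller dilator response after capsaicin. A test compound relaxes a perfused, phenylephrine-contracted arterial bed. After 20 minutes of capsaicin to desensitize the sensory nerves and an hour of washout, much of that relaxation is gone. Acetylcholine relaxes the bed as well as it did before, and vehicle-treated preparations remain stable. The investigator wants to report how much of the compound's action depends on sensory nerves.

The endothelial check here measures total acetylcholine relaxation, which can stay normal without nitric oxide (NO). Capsaicin releases calcitonin gene-related peptide (CGRP), which opens endothelial pannexin-1 channels and can nearly abolish stimulated NO synthesis within an hour. Prostanoids take over and hyperpolarization persists, hiding the deficit. An NO-dependent compound can therefore look neural. Longer washout may not help, because NO synthase expression falls by three hours.

Run these steps with time-matched vehicle controls. The first matters most.

1. Test NO separately, before capsaicin and at the compound's dosing time. Perfuse 10 µM indomethacin for 15 minutes and maintain it. Contract with 70 mM KCl, replacing equimolar sodium, to disable hyperpolarization, then give 100 nM acetylcholine for one minute. KCl alone leaves prostanoids active. Prefer companion beds, since potassium stimulates nerves.

2. Give the NO donor SNAP at 300 nM for two minutes. Preserved donor relaxation with weakened acetylcholine relaxation indicates an endothelial deficit. Keep those beds and report the effect.

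3. Test the compound under phenylephrine with and without 100 µM nitro-L-arginine, applied for at least 45 minutes. Include indomethacin, since blockade beyond an hour also recruits prostanoids.

4. With both inhibitors and matched tone, subtract percentage relaxation after capsaicin from that after vehicle. A remaining difference supports a neural component. If none remains, NO loss could explain the result, although nerves and NO might act in series.

5. Corroborate without capsaicin, using 300 nM CGRP(8–37) or beds taken seven days after denervating the supplying artery with topical 10% phenol, alongside shams. Confirm that capsaicin dilation disappears while CGRP dilation remains. Phenol also injures sympathetic nerves.

Until then, report the response as "capsaicin-sensitive", mediated by either sensory nerves or endothelial NO. The evidence comes from one laboratory's male rat mesenteries, so use the first two steps to check other preparations.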